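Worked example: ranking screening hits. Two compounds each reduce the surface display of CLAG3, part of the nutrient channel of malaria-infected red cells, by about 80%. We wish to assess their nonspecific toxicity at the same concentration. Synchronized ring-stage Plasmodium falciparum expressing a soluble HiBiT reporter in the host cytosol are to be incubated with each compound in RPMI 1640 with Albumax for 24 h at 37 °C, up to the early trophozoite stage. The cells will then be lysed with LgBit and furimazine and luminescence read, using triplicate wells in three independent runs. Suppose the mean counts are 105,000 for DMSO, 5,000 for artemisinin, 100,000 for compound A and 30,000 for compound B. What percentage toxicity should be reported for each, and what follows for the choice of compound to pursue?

Because CLAG3 contributes to nutrient uptake, a true inhibitor of its display might starve the parasite and so appear toxic. For that to explain a low count, channel activity would have to limit growth during the assay. Here the parasites spend most of the 24 h as rings, which have modest nutrient needs, and the channel only becomes prominent as trophozoites develop. Standard RPMI is also rich enough for parasites to tolerate substantially reduced channel activity. Starvation should therefore contribute little, and compound A bears this out by reducing display just as much while barely changing the signal.

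Taking DMSO as 0% toxicity and artemisinin as 100% gives a window of 105,000 − 5,000 = 100,000 counts.

For compound A, toxicity is 100 × (105,000 − 100,000)/100,000 = **5%**.

For compound B, toxicity is 100 × (105,000 − 30,000)/100,000 = **75%**.

Compound A is the one to pursue, since it lowers CLAG3 display by about 80% with almost no toxicity. Compound B should be deprioritised, because general damage to the parasite could account for most of its effect.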